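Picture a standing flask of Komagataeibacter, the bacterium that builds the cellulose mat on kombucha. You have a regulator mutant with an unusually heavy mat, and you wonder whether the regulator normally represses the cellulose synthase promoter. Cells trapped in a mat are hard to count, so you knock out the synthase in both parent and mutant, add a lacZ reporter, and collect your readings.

A quick conclusion would credit mat-building cells with regulation measured in cells that cannot build a mat. You may object that both strains have the same knockout. But that cancels only if it doesn't interact with the regulator mutation. Disabling a pathway can produce convincing repression of its promoter that all but vanishes when the pathway runs. The evidence is slim, comes from another organism and has no established mechanism, so you must find out for your own system.

The step that matters most is to use four strains with one reporter: wild type, regulator mutant, synthase mutant and double mutant. The first two answer your question about mats.

Grow them at the same time in standing flasks, because that is where you saw the phenotype. A shaken flask may tell a different story.

Now harvest the whole culture, mat included, homogenize it, and see whether separate samples agree. Treat that as a precaution you must verify. For Miller units, subtract 1.75 times A550 from A420, multiply by 1000, and divide by the product of minutes, milliliters assayed and OD600. If fragments remain, lyse completely and normalize all four strains to the protein in the lysate you assayed.

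Next, state the regulator's effect twice for each background, as a ratio and as a difference. Run a two-way ANOVA on log activity, whose interaction term asks whether those ratios are unequal.

Do the backgrounds match? Then the easy strains are fair substitutes in these conditions. Does the effect show up only without synthase? Construct the strains afresh, in case a secondary mutation crept in. If it returns, call it background dependent and leave normal mats out of the claim.

And if the intact pair hardly differs, examine other matrix components with their own knockouts and reporters. A mat can depend on cellulose while your regulator acts somewhere else.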